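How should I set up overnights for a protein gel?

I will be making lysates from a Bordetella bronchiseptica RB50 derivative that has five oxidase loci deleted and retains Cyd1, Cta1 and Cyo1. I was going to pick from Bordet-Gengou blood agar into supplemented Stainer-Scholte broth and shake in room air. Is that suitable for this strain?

Yes, it is. The transfer you describe becomes unreliable when Cta1 is the only cytochrome oxidase left. That strain may never take off in broth unless it is first restreaked on Stainer-Scholte agar.

Despite its five deletions, yours still has Cyd1 and Cyo1 alongside Cta1, and this combination grows like wild type in air with ordinary handling. Incubate the blood plate for about two days at 37°C, put a colony into your broth, and shake overnight at that temperature. Go ahead without an intermediate plate.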